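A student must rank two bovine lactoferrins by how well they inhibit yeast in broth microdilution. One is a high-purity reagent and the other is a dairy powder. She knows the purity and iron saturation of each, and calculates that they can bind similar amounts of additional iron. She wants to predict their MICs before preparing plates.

1. Should she expect similar MICs?

Not necessarily. Limited evidence suggests that largely intact protein can need roughly 16 times the concentration of fragment-rich material, even when it carries less iron.

2. What should she measure?

She should look for fragments on normal and overloaded gels, then assay each product untreated, depleted and iron-loaded. Comparing treatments reveals iron's contribution, and comparing depleted products reveals that of source.

3. If the powder works after dialysis but fails after iron loading, are fragments excluded?

No. Dialysis may retain fragments, and bound iron may hinder peptide release.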